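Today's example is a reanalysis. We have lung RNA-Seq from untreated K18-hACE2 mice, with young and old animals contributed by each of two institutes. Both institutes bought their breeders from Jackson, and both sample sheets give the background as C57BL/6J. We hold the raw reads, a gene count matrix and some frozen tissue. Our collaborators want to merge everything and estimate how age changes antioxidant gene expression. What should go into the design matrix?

Most of you would enter age, sex and institute, and treat background as constant. That assumes every mouse has the C57BL/6J deletion in Nnt, a mitochondrial redox gene. But K18-hACE2 was founded on C57BL/6J × SJL/J, and SJL/J has intact Nnt. An entire Jackson-derived cohort can carry the working allele, and a backcrossed colony can remain mixed. So before we fit anything, we genotype every mouse.

Put the count matrix aside, because the deleted allele is still transcribed and the reference genome is itself C57BL/6J.

First, take a full-length Nnt transcript and extract exon 2, which is retained, and exon 9, which is lost. Numbering varies, so check that your target lies inside the deletion.

Second, search each animal's raw reads for exact 31-base matches to each exon with BBDuk, counting a pair once if either mate matches.

Third, make the calls. Clear support for both exons means an intact allele is present. Ample exon 2 without exon 9 means homozygous deletion. Little of either means unknown.

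Fourth, test your zeros. Multiply the animal's exon 2 count by the exon 9 to exon 2 ratio in similarly prepared carriers, then halve it to allow for a heterozygote. Believe the zero only if that expectation comfortably exceeds five.

Fifth, settle borderline calls and zygosity on the frozen tissue, with a PCR that distinguishes both alleles.

Now tabulate genotype against age and institute. If it varies independently, add it as a covariate. If it coincides with either, report the confounding, because no model can separate them. Imagine that only the old mice were carriers. We could mistake ancestry for aging.

Would Nnt itself shift expression in these healthy lungs? That is not established. Compare genotypes within an age and institute where you can, remembering that other background genes may travel with the allele.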